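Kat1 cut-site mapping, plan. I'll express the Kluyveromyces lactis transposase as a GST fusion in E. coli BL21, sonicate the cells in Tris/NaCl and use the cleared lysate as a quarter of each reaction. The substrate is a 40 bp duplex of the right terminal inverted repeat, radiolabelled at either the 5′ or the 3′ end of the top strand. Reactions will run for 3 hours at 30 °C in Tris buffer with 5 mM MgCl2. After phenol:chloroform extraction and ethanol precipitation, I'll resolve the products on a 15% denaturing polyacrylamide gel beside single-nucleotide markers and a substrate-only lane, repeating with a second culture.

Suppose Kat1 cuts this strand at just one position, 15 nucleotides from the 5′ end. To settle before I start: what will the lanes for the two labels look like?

On paper, a simple nick gives a 15-nucleotide band with the 5′ label and a 25-nucleotide band with the 3′ label, plus any nucleotide added during labelling.

Your lysate brings much more than Kat1, though, because the GST tag is never used for purification. BL21 retains endonuclease I, exonuclease III and other nucleases, and the magnesium supplied for Kat1 activates them too. A quarter-volume of lysate has three hours to attack a trace of short, unprotected DNA, and one hit can remove or shorten the labelled fragment. Exonucleases will release the 3′ label and trim the 5′-labelled strand, while phosphatases may strip the 5′ label. Ethanol precipitation then loses much of the smallest material. Your substrate-only lane sees none of these enzymes, and a second culture will reproduce the damage.

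I would expect depleted full-length substrate, with ladders or smears for the 5′ label and faint signal or very small products for the 3′ label. Any genuine 15- and 25-nucleotide bands will probably be obscured or destroyed. Purify the fusion on glutathione resin with high-salt washes, run a short time course, and compare it with identically prepared catalytically dead Kat1. Assign the site only from complementary fragments that require active Kat1.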